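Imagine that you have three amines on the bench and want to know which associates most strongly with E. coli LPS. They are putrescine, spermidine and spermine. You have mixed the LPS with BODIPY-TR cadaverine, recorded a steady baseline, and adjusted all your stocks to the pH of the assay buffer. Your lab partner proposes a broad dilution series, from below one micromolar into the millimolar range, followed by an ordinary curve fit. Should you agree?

Yes, you should. Let us recall when you would hesitate. An amine with one charge and a long hydrocarbon tail behaves like a detergent. It can release plenty of probe well below its minimum inhibitory concentration, then lose signal from about twice that concentration. We think it forms mixed micelles with LPS, in which the probe quenches itself, although that explanation has not been directly tested. For such a compound, you would keep the doses low and compare only the rising parts of the curves.

Now look at our bottles. These are small, water-soluble polyamines with several charges and no hydrophobic tail. They are not surfactants, so that reason for restricting the range is absent.

Go ahead with your partner's broad series. Take each reading, subtract the signal from LPS and probe alone, and express the difference as a percentage of the increase you get with excess colistin. Fit the full curves, and compare the molar concentrations needed for the same displacement. You want those high doses here, because the weaker binders may need them.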